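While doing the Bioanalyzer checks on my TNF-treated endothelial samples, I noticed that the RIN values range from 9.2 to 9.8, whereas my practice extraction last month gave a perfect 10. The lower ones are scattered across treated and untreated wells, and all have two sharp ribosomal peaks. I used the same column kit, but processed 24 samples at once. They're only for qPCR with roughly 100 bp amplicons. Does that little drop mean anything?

No, that drop doesn't mean anything for your experiment. RINs of 9.2 to 9.8 with two sharp ribosomal peaks indicate excellent RNA, well above the 7 or so usually wanted for qPCR, and 100 bp amplicons are especially forgiving. A spread like that is normal across 24 extractions, and because the lower values fall in both groups, there's no sign of a treatment bias. Go ahead with reverse transcription on all 24, using the same amount of RNA from each.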